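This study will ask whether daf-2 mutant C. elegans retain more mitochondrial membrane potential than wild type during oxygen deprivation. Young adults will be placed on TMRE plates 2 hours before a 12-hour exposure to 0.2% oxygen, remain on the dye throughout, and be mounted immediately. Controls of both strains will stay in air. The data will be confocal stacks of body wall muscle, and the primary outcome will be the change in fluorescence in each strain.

Such exposure produces TMRE-stained puncta in wild type, nearly all coinciding in muscle with mitochondrial protein aggregates, while daf-2 animals have few or none. Total intensity therefore includes structures unequally represented between strains. Because it is unknown whether their staining reflects potential, they will be neither accepted nor removed automatically.

A blinded scorer will count puncta per field in all four groups, using maximum projections of ten-slice stacks taken at 63× with 8× zoom. Counts will be reported as a separate outcome. If puncta are rare throughout, no correction will be made.

If they are common in any group, the strain comparison will be calculated with and without them, under one set of detection settings. Where the conclusions agree, both analyses will be reported.

Where they disagree, hypoxic animals will receive FCCP, and collapse of ordinary mitochondrial staining will be verified. Exclusion will be tried as the correction only if puncta persist. Disappearing puncta may represent real signal, so otherwise we will report both estimates and declare the difference in potential unresolved.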